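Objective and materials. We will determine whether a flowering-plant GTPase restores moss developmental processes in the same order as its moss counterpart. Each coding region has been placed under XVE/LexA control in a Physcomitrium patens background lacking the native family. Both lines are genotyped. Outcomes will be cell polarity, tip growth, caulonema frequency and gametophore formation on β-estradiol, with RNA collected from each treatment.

Analysis. Within each line, we will rank processes by the lowest dose visibly restoring them, because RT-qPCR may not resolve weak induction. Tenfold spacing could merge transitions lying twofold apart below 1 nM, so we will use 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, plus 1 µM. Neither a plateau nor failed complementation will be declared without the 1 µM plate and its expression measurement. Any gain there will trigger titration between 1 nM and 1 µM. Since this range rests on one construct, we will recentre each line in twofold steps as needed.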